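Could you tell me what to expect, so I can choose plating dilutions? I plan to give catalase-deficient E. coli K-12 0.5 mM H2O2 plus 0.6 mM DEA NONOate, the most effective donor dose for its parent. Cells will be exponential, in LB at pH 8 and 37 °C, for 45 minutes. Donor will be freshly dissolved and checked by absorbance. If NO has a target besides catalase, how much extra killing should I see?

Most people would first ask whether the donor has decayed, but a fresh, checked stock settles that.

I'd look instead at why your dose is the most effective one, given that you've deleted something it acts on. A substance with several actions seldom brings them all in at the same concentration. Take away the action that justified using a lot, and the remainder can add up to nothing, even though each is substantial.

It takes about 0.6 mM donor to inhibit catalase almost fully, hence its success in the parent. Respiration, whose arrest promotes iron reduction and peroxide damage, is already stopped at about 0.03 mM. And at the high dose NO is also protective, possibly because it binds iron. Your mutant keeps these last two effects, so expect little or no extra killing, even though a second target exists. It would look just like evidence that catalase explains everything.

To see that second pathway, reduce the donor to 0.06 mM and keep H2O2 at 0.5 mM, even if that donor dose is the poorer one in the parent. Include 0, 0.15 and 0.6 mM as well, and repeat the series at 0, 0.25 and 0.75 mM H2O2. Peroxide alone at 0.5 mM should leave counts near the starting value, as should its combination with 0.6 mM donor. Expect the drop at 0.06–0.15 mM, and plate a full tenfold dilution series for those tubes.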